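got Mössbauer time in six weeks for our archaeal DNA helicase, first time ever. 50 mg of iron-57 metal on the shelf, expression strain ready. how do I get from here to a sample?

Grow the cells in minimal medium with iron-57, purify anaerobically, and aim for about 400 µL at 1 mM iron-57. Assuming one [4Fe-4S] cluster, that is 250 µM loaded protein, or 8 mg of an 80 kDa helicase. Ask the facility now for their cups and preferred concentration.

1. Spend the first two weeks rehearsing with ordinary iron. Measure yield and iron per protein, since these set your culture volume.
2. Meanwhile, dissolve the metal in about 2 mL of 6 M HCl at 60 to 80 °C in a fume hood, vented because hydrogen forms. Powder takes hours, while chunks can take days. Diluting to 8.8 mL gives 100 mM, enough for about 20 L. Keep it acidic.
3. In week three, grow in M9 with glucose and 40 µM iron-57, premixed with citrate to keep it soluble. Omit iron from the trace metals and reserve half your stock for a repeat. At OD600 0.6 to 0.8, add 0.3 mM IPTG and 0.25 mM cysteine, then express overnight at 18 °C, unless you have established conditions.
4. Purify in degassed buffer without EDTA. If the source is a thermophile, 15 minutes at 60 to 65 °C removes much host protein, but test this in the rehearsal. Finish with gel filtration, because stray iron-57 also appears in the spectrum.
5. Check for a shoulder near 410 nm and close to four irons per protein. Concentrate in about 300 mM NaCl with 10% glycerol, avoiding much higher chloride, which absorbs the gamma rays.
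6. Fill the cup without bubbles, freeze it upright in liquid nitrogen without air exposure, and transport it in a dry shipper. Freeze a matching EPR sample to help with assignment.

If the rehearsal yield is poor, use LB with iron-57 and accept some isotope dilution. For low cluster occupancy, coexpress the isc operon. Keep chemical reconstitution as the last resort, since it leaves iron sulfide that complicates the fit.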